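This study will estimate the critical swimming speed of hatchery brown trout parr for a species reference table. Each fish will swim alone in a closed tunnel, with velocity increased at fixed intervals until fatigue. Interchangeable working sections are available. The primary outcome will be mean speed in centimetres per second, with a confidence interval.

The primary estimate will use a section fifty times the fish's cross-sectional area (π × depth × width / 4), giving 2% blockage. Staying below 10% with tail clearance is insufficient in juvenile grass carp: speeds at 9% fall nearly a quarter below those at 2%, and conventional correction recovers about a fifth of the shortfall. Trout may respond similarly.

Smaller sections, starting below 5% purely as a precaution, will be compared with 2% using randomly assigned, size-matched parr. We will include their corrected speeds only if the confidence interval excludes a meaningful difference.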